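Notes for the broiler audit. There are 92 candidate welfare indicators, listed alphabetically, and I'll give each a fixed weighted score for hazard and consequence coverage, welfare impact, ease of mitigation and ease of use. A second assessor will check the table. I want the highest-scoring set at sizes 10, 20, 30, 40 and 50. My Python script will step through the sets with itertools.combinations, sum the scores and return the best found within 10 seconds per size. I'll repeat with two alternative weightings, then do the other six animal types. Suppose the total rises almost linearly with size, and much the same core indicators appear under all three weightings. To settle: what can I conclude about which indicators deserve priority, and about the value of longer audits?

Exhaustive enumeration suits problems small enough to finish, and stopping early is useful only if the sets already visited cover the possibilities reasonably well. Neither condition holds here. Choosing 10 from 92 gives about seven trillion sets, and the larger sizes give vastly more. Python will score very roughly ten million in 10 seconds.

The order of the search makes that shortfall systematic. itertools.combinations begins with the first items in the list and changes the last positions fastest. Within the time limit, only about the final five or six positions will ever vary. The returned set of 10 will contain roughly the first five indicators alphabetically, and the set of 50 roughly the first 44, whatever their scores. A computer a hundred times faster would free only another position or two.

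This would produce both supposed findings. The same core appears under every weighting because the alphabetical order is unchanged. The total rises almost linearly because each increase in size adds about ten more alphabetically chosen indicators of roughly average score. Checking the score table would not reveal the fault, and it would recur for other animal types with similarly long lists.

These outputs therefore support no conclusion about priority or the value of longer audits. Since the scores are fixed and additive, the exact solution is to sort the 92 indicators by score and take the top 10, 20, 30, 40 and 50 under each weighting. Indicators that stay near the top are then defensible priorities, and the true curve will show gains that diminish according to the spread of scores. Even that curve credits overlapping coverage twice, so judging audit length calls for counting each hazard or consequence once and including assessment time, which can be handled with integer programming.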